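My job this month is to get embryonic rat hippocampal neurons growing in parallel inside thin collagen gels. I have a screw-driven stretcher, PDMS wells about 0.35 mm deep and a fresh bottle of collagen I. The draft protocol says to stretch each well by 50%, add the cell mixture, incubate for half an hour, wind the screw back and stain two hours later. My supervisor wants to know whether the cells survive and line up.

I should wind the screw back about five minutes after loading, at room temperature, before the collagen sets. Waiting half an hour would buckle the network and could kill most neurons by day 3. Being freshly dissociated and round would not protect them, and the two-hour stain would falsely reassure me.

I will coat the wells for two hours with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, then rinse, dry and stretch them by 35%, since alignment levels off beyond about 30%. Next I will load ice-cold, neutralized 2.5 mg/ml collagen with 2–4 million cells/ml, hold, release, and incubate for 30 minutes at 37 °C before feeding.

The new bottle needs a rehearsal with labelled collagen to find the earliest release that aligns well. Three minutes will probably leave too few fibrils.

On day 3, I will compare live/dead staining and metabolic activity with unstretched gels. For alignment, I will average cos(2θ) at several depths, measuring fibril and neurite angles θ from the direction perpendicular to the stretch.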